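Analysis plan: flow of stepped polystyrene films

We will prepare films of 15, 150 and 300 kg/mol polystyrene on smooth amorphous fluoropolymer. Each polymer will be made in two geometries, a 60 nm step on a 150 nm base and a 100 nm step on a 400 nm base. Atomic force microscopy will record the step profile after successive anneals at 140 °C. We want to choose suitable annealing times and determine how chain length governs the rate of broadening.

Slip will be included from the outset. Although slow levelling suppresses it, the slip length b still plateaus near 300–350 nm above roughly 100 kg/mol. Assuming zero or tens of nanometres would make our long chains appear severalfold less viscous than they are. Dewetting values would greatly overestimate b.

1. We will estimate b using N = molar mass/(104 g/mol):

   b_ideal = aN[1 + (N/Ne)²]

   b* = aNe/n

   1/b = 1/b_ideal + 1/b*

   The monomer size is a = 0.3 nm, the entanglement length is Ne = 517 monomers, and n = 0.45 adsorbed chains per chain cross-section. We will not substitute a textbook Ne, because these constants belong together. The product aNe sets the plateau's scale. Our polymers should give about 40, 315 and 340 nm.

2. We will divide no-slip annealing times by F ≈ 1 + 3b/h₀, where h₀ is the base plus half the step. For the long chains, F is about 6–7 at h₀ = 180 nm and 3 at 450 nm. For the short chains, it is about 1.7 and 1.3. These estimates work best for shallow steps.

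3. Each sample will be annealed beside an identical film on bare silicon. Fitting that film with b = 0 gives v, the surface tension divided by viscosity. With v and the measured thicknesses fixed, we will fit only b to the fluoropolymer profile by numerically solving:

   ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]

4. We will check that profiles collapse against x/t^(1/4) and that both geometries give the same b. The equation formally assumes b is much smaller than h, so our values may be low by up to about 30%. If collapse fails after the initial transient, we will consider a strong-slip model.

The constants apply to this polymer and coating at shear rates around 10⁻⁶–10⁻⁵ s⁻¹. Chain adsorption, the proposed cause of the plateau, is inferred rather than observed.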